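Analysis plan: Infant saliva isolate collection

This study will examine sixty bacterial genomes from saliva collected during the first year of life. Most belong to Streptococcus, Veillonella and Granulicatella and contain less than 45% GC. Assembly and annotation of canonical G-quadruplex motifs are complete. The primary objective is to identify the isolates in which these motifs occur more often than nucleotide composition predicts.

Motif probability increases sharply with guanine content, so kilobase-scale G-rich patches can mimic enrichment when composition is averaged across a genome. We will therefore permute sequence within non-overlapping 1-kb windows, retaining their dinucleotides and positions, and rescan both strands identically. Across 1,000 permutations, p will equal (1 + number equaling or surpassing the observed count)/1,001. This test alone will determine enrichment. Whole-contig permutations, which may flag several times as many isolates, will be descriptive. Because no optimal scale is established, we will also report results at 200 bp.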